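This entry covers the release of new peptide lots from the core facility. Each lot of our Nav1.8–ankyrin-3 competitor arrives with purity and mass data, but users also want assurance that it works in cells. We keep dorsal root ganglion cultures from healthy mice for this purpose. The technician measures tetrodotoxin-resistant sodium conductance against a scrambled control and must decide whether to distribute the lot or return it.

1. Stimulate every test coverslip, including scramble, with 250 µM 8-Br-cAMP for 30 minutes at 37°C, after 24 hours of peptide and immediately before recording. Good lots look inactive in resting neurons, because displacement measurably lowers conductance only after sensitization or injury.
2. Confirm that stimulated scramble exceeds unstimulated scramble. Supporting data are sparse, and failed stimulation invalidates a negative result.
3. Release the lot if the culture-adjusted confidence interval shows a reduction against stimulated scramble. Return it only if a valid assay excludes your preset minimum effect. Otherwise repeat, since noise can hide activity.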